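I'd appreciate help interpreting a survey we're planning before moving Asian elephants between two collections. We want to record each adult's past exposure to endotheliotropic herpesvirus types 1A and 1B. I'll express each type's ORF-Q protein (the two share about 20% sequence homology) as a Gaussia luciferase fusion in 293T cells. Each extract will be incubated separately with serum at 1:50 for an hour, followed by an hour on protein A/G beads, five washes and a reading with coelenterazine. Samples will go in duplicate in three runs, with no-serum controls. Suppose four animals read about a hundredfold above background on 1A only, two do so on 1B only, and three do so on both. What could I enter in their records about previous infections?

The main thing to settle is whether your three double positives could have met just one type and made antibodies that recognise both proteins. For that to happen, cross-reaction would have to give about as much signal as the matched antigen. With only about 20% homology, the proteins should share few epitopes. Your other six animals also provide a check in both directions, since each reads a hundredfold above background on one protein without registering on the other. An unusual individual response isn't impossible, but exposure to both types is a much likelier explanation. Those same six animals argue against general binding to luciferase or 293T components, which are common to both extracts.

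The negative results deserve slightly more cautious wording than the positives. ORF-Q varies among strains, and antibody to a single protein can fall below detection, so an animal could have met a type without reacting to your version of its antigen. Both constructs evidently work, and this doesn't weaken any positive result, but it is a reason to write "not detected" rather than "never infected".

For the four, I would enter "Seropositive for EEHV1A ORF-Q, consistent with previous 1A infection; 1B ORF-Q antibodies not detected." The two get the converse entry. For the three, enter "Seropositive for EEHV1A and EEHV1B ORF-Q, consistent with previous infection with both types." Include the sampling date, antigen strains and fold-over-background values. As these are adults, the antibodies are their own, and because herpesviruses persist, you can treat them as presumed carriers of the types detected. The results won't date the infections or show current shedding, which would need trunk-wash qPCR, but they give you a sound basis for comparing the two collections' exposure before the move.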